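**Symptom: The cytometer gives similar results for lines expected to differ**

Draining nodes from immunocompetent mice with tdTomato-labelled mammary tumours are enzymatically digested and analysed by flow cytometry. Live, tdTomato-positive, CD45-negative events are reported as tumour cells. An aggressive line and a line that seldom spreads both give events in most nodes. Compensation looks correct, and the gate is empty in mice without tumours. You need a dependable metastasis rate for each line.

**Likely cause:** The gate can include follicular dendritic cells (FDCs). These CD45-negative stromal cells accumulate tumour-derived tdTomato, apparently in immune complexes, independently of metastasis. The cytometer cannot tell reporter held on a cell from reporter made by it. Both lines supply the protein, so their scores converge, while tumour-free controls stay clean.

**Remedy:** Keep the next nodes intact and score them in sections, where FDC networks can be recognised.

1. Harvest at equal primary tumour sizes, noting weight and time since implantation. Harvesting on one date lets faster growth pass for greater spread.
2. Fix and cryosection, taking a minimum of three separated levels. Cover the whole node when small deposits matter.
3. Image native tdTomato with DAPI, CD21/35 for FDCs and IgD for follicle outlines. **Reject mesh-like red signal that follows CD21/35-bright networks.** This is the main correction.
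4. Label sinus macrophages and lymphatics on adjacent sections with CD169 and LYVE-1. Reject red granules within macrophages.
5. With sample identities hidden, count whole, nucleated cells that have reporter throughout the cytoplasm and none of these markers. Look in the subcapsular sinus and the parenchyma, and take confocal z-stacks beside follicles.
6. Apply a predefined cutoff to each mouse and report the fraction positive. Calculate percentage burden as 100 × summed confirmed tumour area / summed node area.

**Fixes to avoid:** Gating out podoplanin-positive stroma can discard real metastatic cells, even when the cultured line is negative. Node size and germinal centres cannot confirm metastasis either.

**Confirming the diagnosis:** Quantify FDC-associated red area separately and review any positive call based solely on follicles. Your poorly metastatic line should show the appearance of transferred reporter. Support for this procedure comes from a single tdTomato model, with no established false-positive rate or ideal section spacing, so make these checks before reinterpreting earlier runs.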